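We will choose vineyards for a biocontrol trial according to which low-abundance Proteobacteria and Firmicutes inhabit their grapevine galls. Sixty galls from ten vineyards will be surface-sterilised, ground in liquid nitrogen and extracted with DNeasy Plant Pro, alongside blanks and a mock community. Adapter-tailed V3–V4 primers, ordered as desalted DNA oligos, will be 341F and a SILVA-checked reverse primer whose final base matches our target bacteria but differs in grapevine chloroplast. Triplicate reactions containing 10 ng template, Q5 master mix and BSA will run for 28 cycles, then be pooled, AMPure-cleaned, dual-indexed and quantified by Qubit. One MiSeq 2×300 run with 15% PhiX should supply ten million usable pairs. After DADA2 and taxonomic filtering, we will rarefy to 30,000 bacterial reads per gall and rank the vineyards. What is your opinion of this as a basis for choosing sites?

Most of the DNA in a ground gall belongs to the vine, so we need to see how a rare bacterial template survives to be counted. Surface sterilisation removes outside organisms, which suits a question about inhabitants. Tough Firmicutes may lyse incompletely, but freezing, grinding and bead beating are reasonable treatment, and a whole-cell mock would reveal gross bias. Reagent contaminants can resemble rare residents, but the blanks address that.

At the PCR, our only defence against abundant plastid DNA is one mismatch at the reverse primer's 3′ end. That works if the polymerase stalls there. Q5, however, has a proofreading exonuclease that removes mismatched terminal bases, and ordinary desalted oligos have no protection against it. The enzyme can trim the discriminating base and extend along the chloroplast template, after which plastid product amplifies alongside the bacteria, though labs have had mixed results on whether this happens. Neither the blanks nor a purely bacterial mock would reveal this.

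Nothing downstream recovers the loss. Plastid and bacterial amplicons are too similar in length for AMPure to separate, and Qubit counts both. Ten million pairs across sixty galls gives roughly 165,000 each before controls, so we need about 18% to be bacterial to reach 30,000. If host sequences take 90 to 99%, a rough but plausible range, we retain only about 1,700 to 17,000. Filtering removes the host reads without replacing them. Rarefaction would then discard many galls and favour those with heavy bacterial loads, perhaps dominated by the gall pathogen, distorting the vineyard ranking.

I am confident that proofreading puts the chloroplast exclusion at serious risk, though less sure how large the host fraction will be. Before using this to choose sites, I would make one change and add one check. We should order the reverse primer with phosphorothioate bonds at its last three or so 3′ linkages, so that it resists trimming, and then sequence a few real gall extracts to confirm that bacterial reads comfortably exceed a fifth before committing all sixty.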